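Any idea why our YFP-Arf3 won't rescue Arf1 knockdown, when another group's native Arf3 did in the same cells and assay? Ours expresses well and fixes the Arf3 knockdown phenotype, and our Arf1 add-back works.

The YFP is my main suspect. Arfs need a free, myristoylated N-terminus, and even C-terminal fusions can lose some functions. Yours could retain enough activity for Arf3's own job yet fail to cover for Arf1.

Run untagged Arf3 beside the fusion in the same backbone, marking cells with cotransfected or IRES-driven YFP and keeping Arf1 as the positive control. Use three DNA doses and blot for Arf3, since the other group may simply have expressed more.

If only untagged Arf3 rescues at matched levels, it's the tag. For detection, try a small C-terminal epitope and retest cross-rescue. If neither rescues, ask for their plasmid and siRNA and compare knockdown depth, because Arf3 may need some residual Arf1.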